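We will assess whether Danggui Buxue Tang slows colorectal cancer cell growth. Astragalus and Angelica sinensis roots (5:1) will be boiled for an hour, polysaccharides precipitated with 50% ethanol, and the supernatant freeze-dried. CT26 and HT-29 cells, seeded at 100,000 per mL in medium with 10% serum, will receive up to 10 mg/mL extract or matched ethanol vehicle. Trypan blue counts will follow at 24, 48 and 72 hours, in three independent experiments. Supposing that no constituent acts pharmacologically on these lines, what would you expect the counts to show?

If these counts fell misleadingly while the vehicle wells looked healthy, I would suspect something the ethanol control cannot reproduce, chiefly the extract's dissolved solids. Precipitating polysaccharides leaves small sugars, amino acids and salts behind. At 10 mg/mL, pure sucrose would add about 30 mOsm/kg and pure monosaccharide about 55, so my rough estimate for this mixture is 30 to 60 on a background near 300. Substantial arrest or death generally needs an increase of around 100 or more. Tumour lines usually adapt to smaller rises, so I would expect slight slowing at most, confined to the highest dose.

Plant acids could also lower the pH, but a root decoction is only mildly acidic, and bicarbonate-buffered medium should absorb most of that load. Checking the top dose's pH and osmolality would readily confirm both estimates.

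With no pharmacological activity, I expect treated counts to track vehicle counts at 24, 48 and 72 hours, with both lines multiplying severalfold and trypan blue exclusion staying high. A small dip at 10 mg/mL is possible, but marked dose-dependent inhibition or killing is unlikely.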